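**Handout: What does a lasting signal prove?**

Bark from a citrus shoot grafted onto infected roots can contain bacterial DNA even though the shoot's wood transmits no disease. Probably bacteria are continually imported, and the DNA test also registers dead ones.

In PET cell tracking, radioactive metal leaks from dying cells and remains in blood and bone, exaggerating how many cells are there. In either case, finding the marker falls short of finding its intact carrier.

**Exercise**

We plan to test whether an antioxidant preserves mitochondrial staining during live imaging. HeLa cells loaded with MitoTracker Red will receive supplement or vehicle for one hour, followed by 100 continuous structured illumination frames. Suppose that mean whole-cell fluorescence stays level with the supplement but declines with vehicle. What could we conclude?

**Solution**

Like the DNA and the metal, dye can outlast its association with a healthy carrier. Illuminated mitochondria can release it into the endoplasmic reticulum, which holds signal much as bone does. A level curve could therefore conceal mitochondrial loss; leaking cells can even brighten. We could conclude only that total fluorescence lasts longer, and calling that protection might reward the wrong treatment.

Measure inside a fresh mitochondrial mask at every frame, with the same threshold rule in both groups. Subtract background and plot retention next to the whole-cell curve. Preserved staining should appear as a later 20% loss within mitochondria. Assess leakage separately by the outside-to-inside intensity ratio, and swelling by frames to a 25% increase in width.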